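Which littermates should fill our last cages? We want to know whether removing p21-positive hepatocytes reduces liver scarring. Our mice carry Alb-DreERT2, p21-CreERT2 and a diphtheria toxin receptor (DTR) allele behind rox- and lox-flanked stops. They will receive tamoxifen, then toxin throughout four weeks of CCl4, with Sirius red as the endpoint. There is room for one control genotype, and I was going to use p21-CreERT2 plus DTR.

Best answer: Use Alb-DreERT2 plus DTR littermates, and give them exactly the same tamoxifen, toxin and CCl4.

Dre removes its stop throughout the hepatocyte population, leaving most of the liver protected by one cassette. Even slight read-through could let repeated toxin doses kill enough cells to add scar. Your proposed control escapes that injury, so helpful ablation would look weaker and neutral ablation could look harmful. The Alb-DreERT2 control shares it.

Score Sirius red by zone as well as overall. CCl4 mainly damages zone 3, so fibrosis in zones 1 and 2 confined to mice with both Alb-DreERT2 and DTR suggests an artifact.

The evidence is limited and leak is only a proposed cause, so check your own line. Run that control genotype through the schedule without CCl4, with and without toxin, and measure ALT, cell death and collagen. Choose the shortest course that depletes your target with little background damage. When you publish, state that the p21 driver's allele and recombinase effects were unmatched.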